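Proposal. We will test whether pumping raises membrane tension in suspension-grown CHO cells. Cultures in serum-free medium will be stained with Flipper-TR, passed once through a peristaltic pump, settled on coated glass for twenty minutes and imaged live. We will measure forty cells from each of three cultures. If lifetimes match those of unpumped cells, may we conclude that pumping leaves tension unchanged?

Review. The design keeps its specimen intact at the price of measuring late, apparently taking for granted that preservation would destroy the evidence. Yet a measurable feature can endure conditions that the whole specimen cannot. Even the labile bond between ubiquitin and cysteine, when abundant and kept from reducing agents, comes through boiling and digestion well enough for mass spectrometry.

Here the wait is the likelier threat. Matching lifetimes would describe cells twenty minutes after pumping, and could conceal a substantial early rise.

Flipper-TR lifetime differences can persist through paraformaldehyde if prestained cells are fixed while still perturbed. That is known for a cancer line and needs verifying in CHO cells. Please add aliquots fixed before pumping, immediately afterwards and ten minutes later, all in 4% for 15 minutes at room temperature. Include identically fixed cells in full- and half-strength PBS. The swollen cells should read higher, and unless they do, a flat result in the fixed series cannot be interpreted.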